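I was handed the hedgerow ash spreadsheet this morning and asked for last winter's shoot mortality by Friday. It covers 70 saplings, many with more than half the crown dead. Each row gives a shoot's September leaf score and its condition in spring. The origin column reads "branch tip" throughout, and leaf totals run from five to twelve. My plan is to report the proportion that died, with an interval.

Badly diseased ash can carry surprisingly healthy collar sprouts, so shoots with upwards of 20 leaves can drag a mortality estimate down. With this many ruined crowns, could the crew have tagged some? No, every row is a branch tip, and none exceeds twelve leaves. That source of bias is absent, and I have no second class to create.

I will keep my plan, dividing dead shoots by all shoots with a valid spring score and allowing for shared trees in the interval. The figure can stand as ordinary shoot mortality.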